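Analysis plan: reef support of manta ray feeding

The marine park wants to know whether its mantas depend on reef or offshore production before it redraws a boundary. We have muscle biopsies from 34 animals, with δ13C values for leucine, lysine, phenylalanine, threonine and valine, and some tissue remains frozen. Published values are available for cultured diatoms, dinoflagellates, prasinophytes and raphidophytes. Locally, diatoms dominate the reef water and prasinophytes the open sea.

The isotopic distinction between two algal groups can rest on one amino acid. Cultured diatoms and prasinophytes separate with isoleucine, even without lysine, but overlap on our five, which would erase the reef and offshore contrast. Because this evidence comes from one library, we will cross-validate discriminant models of the cultures with and without isoleucine, subtracting each sample's panel mean each time. If that pair merges, we will measure isoleucine in the frozen tissue before advising on the boundary. Failing that, we will pool the pair and infer no habitat from it.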